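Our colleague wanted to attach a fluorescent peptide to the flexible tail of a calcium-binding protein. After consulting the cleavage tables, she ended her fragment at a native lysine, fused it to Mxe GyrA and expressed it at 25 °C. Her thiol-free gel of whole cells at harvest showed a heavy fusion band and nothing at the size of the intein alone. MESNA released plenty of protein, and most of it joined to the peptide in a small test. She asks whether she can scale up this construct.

Yes, she should keep the lysine and scale up. Glycine is a useful starting choice before Mxe GyrA because Lys, Arg and Gln junctions can hydrolyze during expression, sometimes wasting nearly half the fusion. That behavior varies among proteins and laboratories, so each construct needs checking. Such hydrolysis leaves free intein in the cells, and her harvest gel shows none. Release and ligation also work, so recloning would solve nothing. She can use the same conditions for the large batch and run her usual gel at harvest.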